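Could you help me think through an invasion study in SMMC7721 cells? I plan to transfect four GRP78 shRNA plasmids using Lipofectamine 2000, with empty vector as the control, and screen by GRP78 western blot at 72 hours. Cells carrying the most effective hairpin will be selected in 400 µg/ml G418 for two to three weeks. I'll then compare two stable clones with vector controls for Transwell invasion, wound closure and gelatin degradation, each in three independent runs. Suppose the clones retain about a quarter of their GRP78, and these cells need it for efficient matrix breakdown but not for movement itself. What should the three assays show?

Let's follow the matrix-degrading activity from its source. Proteases are folded in the endoplasmic reticulum, delivered to the surface or medium, activated and put to work. Could the remaining quarter of GRP78 keep that route running? It would have to be nearly sufficient on its own, but a 75% loss is substantial and we are supposing that efficient breakdown depends on it. Because we measure it in the selected clones, we most likely get a partial defect.

Now we follow the cells into the Transwell. To be counted, each must survive, cross the matrix and pass through a pore. A thin or broken coating could let cells through without digestion, but a normal continuous layer makes proteolysis matter, so some squeezing through should only soften the difference.

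Could we lose cells along the way because GRP78 also supports growth and survival? That would lower all three readouts. However, these clones have already grown through weeks of selection, and a modest growth difference adds little over roughly a day. Low serum in the scratch assay and expressing degradation per cell keep it small. The scratch itself offers an open surface with no barrier to digest.

So we expect both clones to show reduced gelatin degradation and fewer cells invading through the coated Transwell, with wound closure close to that of the vector controls. On fluorescent gelatin, that means less dark, cleared area per cell. Neither invasion nor degradation should vanish, and their reductions need not match the 75% loss of GRP78.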